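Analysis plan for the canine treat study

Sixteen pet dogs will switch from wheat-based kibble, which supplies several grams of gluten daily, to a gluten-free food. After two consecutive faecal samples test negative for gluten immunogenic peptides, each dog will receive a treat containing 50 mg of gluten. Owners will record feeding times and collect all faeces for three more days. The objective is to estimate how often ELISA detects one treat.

Negative faeces will not be taken as proof of clearance. In people, peptides from gram doses can return after a week or more, at concentrations resembling a small fresh dose. We will therefore time positives from both the last kibble (provisional window 0.5 to at least 8 days) and the treat (0.5 to 3 days). Dogs whose only post-treat positives fit both will be classed as indeterminate, and counted first as detected, then as undetected. If all windows overlap, we will report that the treat cannot be isolated. Because these windows are borrowed from sparse human evidence, additional dogs will follow the same protocol without the treat.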